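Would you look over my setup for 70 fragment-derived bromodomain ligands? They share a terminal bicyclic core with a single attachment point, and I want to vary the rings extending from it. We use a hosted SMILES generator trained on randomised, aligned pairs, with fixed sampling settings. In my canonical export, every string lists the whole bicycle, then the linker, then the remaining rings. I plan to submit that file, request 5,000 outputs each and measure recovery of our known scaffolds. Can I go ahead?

Your strings already begin with the complete core, so submit the file unchanged. Generators trained on aligned pairs appear to retain what comes early and modify what comes late. That causes trouble when canonical order leads with a substituent and leaves the core exposed, in which case the inputs need rewriting. Here the bicycle occupies the favoured position, and the rings you want changed follow it. Run as planned, and average the share of known scaffolds that each ligand recovers, excluding its own scaffold from numerator and denominator.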